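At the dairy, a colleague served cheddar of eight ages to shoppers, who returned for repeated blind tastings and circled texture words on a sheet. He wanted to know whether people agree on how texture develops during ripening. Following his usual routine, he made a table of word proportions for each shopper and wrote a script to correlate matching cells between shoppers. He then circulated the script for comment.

These shoppers were never trained to use the words alike. One may describe ripening as "rubbery" turning "crumbly," while another reports "springy" turning "brittle" at the very same age. The script would give them little credit for agreeing. Centering each word on its baseline would leave the mismatch intact, because it moves nothing between columns.

He can keep his tables but should insert one step before correlating. Within each shopper's table, he should treat every cheese as a point whose coordinates are its word proportions, and find the straight-line distance between each two points. Counting each pair once, with no cheese compared against itself, gives 28 values. He should correlate those values between all pairs of shoppers and take the mean. His original calculation remains useful for asking whether they choose the same words.

If the distances mostly separate young from old cheese, he should recalculate within each group before claiming finer agreement. Matching distances do not prove matching mouthfeel, and the method is only lightly tested, so having shoppers rate pairwise differences directly would be a sensible check.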